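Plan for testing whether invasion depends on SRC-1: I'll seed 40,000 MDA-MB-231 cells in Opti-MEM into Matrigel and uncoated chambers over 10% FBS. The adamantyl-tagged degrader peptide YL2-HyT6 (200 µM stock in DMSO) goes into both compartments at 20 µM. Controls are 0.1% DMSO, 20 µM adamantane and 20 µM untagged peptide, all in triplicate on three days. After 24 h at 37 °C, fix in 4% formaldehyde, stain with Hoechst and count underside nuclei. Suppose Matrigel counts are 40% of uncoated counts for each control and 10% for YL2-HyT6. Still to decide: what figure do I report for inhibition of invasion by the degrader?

Start by following the peptide from its stock into the chamber. Going from 200 µM to 20 µM is a tenfold dilution, so the degrader wells contain 10% DMSO in both compartments. Your vehicle control contains 0.1%, a hundred times less. These cells generally tolerate a few tenths of a percent, but 10% for 24 hours will severely impair movement and probably kill or detach many of them. The adamantane and untagged peptide would control for this only if they also brought in 10% DMSO, which is unlikely if they behave just like the 0.1% vehicle.

You might hope that dividing by the uncoated counts cancels the toxicity. That works only if the solvent reduces passage through both chambers by the same factor. Crossing Matrigel takes longer and requires sustained adhesion and matrix remodelling, so injured cells can fail at it disproportionately. Dead and detached cells also disappear from the underside count, leaving you with a ratio of two small numbers from the survivors. This much solvent could readily account for the whole difference, and I would expect the raw uncoated counts to have collapsed as well.

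The arithmetic gives 1 − 10/40, or 75% inhibition, but you should not report that as an effect of the degrader, and this design yields no valid figure for it. Make a 20 mM stock, if solubility permits, so that 20 µM brings in 0.1% DMSO. Otherwise, use at least a 4 mM stock and match every group at no more than 0.5%. Confirm viability and SRC-1 loss at 24 hours under those conditions. If you still obtain 10% against 40%, you can then report 75% inhibition of invasion normalized to migration.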